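A biochemist naturally assumes that pigment purifying with a photosystem is built into it. Yet loose carotenoid tags along in unequal amounts, so subtracting a wild-type spectrum from a mutant's can suggest a pigment change that the mutation never caused. Another gentle gradient reveals which differences persist. Being collected together is weak evidence of belonging together.

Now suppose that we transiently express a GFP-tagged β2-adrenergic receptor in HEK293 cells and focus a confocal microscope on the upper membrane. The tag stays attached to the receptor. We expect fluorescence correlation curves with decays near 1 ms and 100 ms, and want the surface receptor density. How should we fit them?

Our focus also collects more than we asked for. Whenever a measurement takes in a structure and its surroundings, the structure gets credit for both. The membrane is about 10 nm thick and the focus about 2 µm long, so receptor on internal membranes comes along like the loose pigment. If we call the fast decay blinking, because it is too quick for surface diffusion, we inflate both the dark fraction and the surface density.

That millisecond decay can be intracellular, membrane-bound receptor diffusing, even with no free GFP. We cannot repurify a living cell, so we separate the pools by their motion. Fit slow 2D diffusion plus fast 3D diffusion, multiplied by a photophysics term started at 5–10 µs. Then double the pinhole diameter on a few cells. Diffusion times should lengthen, while blinking times should barely move. If the fast time lengthens, base the surface density on the slow component.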